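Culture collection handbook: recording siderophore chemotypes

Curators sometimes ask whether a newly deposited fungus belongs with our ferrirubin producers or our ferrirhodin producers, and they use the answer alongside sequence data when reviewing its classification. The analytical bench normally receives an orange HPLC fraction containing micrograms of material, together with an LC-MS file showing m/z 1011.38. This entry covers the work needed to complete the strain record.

Remove the iron and fragment the protonated ligand before entering any chemotype. The two products differ only in side-chain geometry, which fragmentation of their ferric forms does not reliably reveal.

1. Reserve part of the fraction, because the following treatment was developed for larger amounts.

2. Warm the remainder in water with excess 8-hydroxyquinoline (30 minutes, 60 °C) to capture the iron. Clear the reagent with five chloroform extractions, then desalt the aqueous layer on C18.

3. Select m/z 958.47 in positive mode, since being 52.91 Da lighter confirms demetallation. Apply roughly 35% normalized collision energy in the trap, varying it to test consistency.

4. Record ferrirubin for strong internal hydroxyornithine loss (130.074 Da), because the trans ligand releases this residue while retaining its three acyl groups. Record ferrirhodin when repeated 112.052 Da losses predominate, because the cis ligand chiefly sheds acyls.

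5. Verify any 130 Da loss by accurate mass where possible, since acyl plus water (130.063 Da) mimics it.

6. Mark the record "assigned by MS/MS." The evidence base is small, so unclear patterns require standards before any reclassification.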